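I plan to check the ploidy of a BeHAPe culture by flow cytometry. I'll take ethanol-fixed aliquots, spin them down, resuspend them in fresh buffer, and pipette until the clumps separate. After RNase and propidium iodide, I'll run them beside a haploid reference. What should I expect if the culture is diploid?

**Best answer:** Spinning and pipetting just before a measurement can provoke cells into changing. Something similar happens with harsh ribosome-stalling treatments, which probably trigger a stress response that disturbs the associations they were meant to preserve. Live BeHAPe cells respond to shear and fresh medium by blebbing, which frustrates patch-clamp seals.

Such a response needs a living cell, however, and yours will already be fixed in ethanol. They cannot react to the buffer or the pipette.

Expect a G1 peak at about twice the fluorescence of the haploid G1 peak, and a G2/M peak at about four times. Resuspend and pipette as planned, stain both samples alike, and gate on single cells as usual.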